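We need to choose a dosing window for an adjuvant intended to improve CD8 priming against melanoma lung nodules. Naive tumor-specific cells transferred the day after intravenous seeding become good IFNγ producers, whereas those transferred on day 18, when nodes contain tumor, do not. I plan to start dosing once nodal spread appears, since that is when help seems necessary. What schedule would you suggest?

Test earlier dosing, because priming probably fails well before spread. Small established nodules can trigger naive cells in clean nodes without producing many effectors, even when the tumor isn't progressing. Your good first response probably reflects injection debris.

Before fixing the schedule, transfer cells around day 7, including mice bearing a stable, noninvasive line. Measure CD69 after 24 hours and restimulated IFNγ after five days, verifying tumor-free nodes by PCR through harvest. Other laboratories report mixed outcomes, so this check matters. If CD69 rises but IFNγ stays low, start dosing by that stage.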